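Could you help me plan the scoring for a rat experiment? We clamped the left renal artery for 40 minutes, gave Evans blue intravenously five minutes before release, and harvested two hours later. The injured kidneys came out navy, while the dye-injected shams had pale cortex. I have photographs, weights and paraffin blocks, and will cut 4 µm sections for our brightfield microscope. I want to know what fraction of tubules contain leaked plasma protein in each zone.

Most people would first count blue tubules, perhaps leaving off the counterstain. That can report almost no leak, because escaped dye can be invisible in thin paraffin sections even from a navy kidney. Stain for the albumin itself.

1. Quench endogenous peroxidase and apply rabbit monoclonal anti-albumin, starting at 1:1000, overnight at 4 °C. Detect it with a peroxidase secondary and diaminobenzidine (DAB).
2. Adjust retrieval and dilution until shams show only light staining in vessels and small tubular droplets.
3. Run no-primary and DAB-only controls on injured tissue, since hemoglobin also turns DAB brown.
4. Count tubules with brown lumens or diffusely brown cytoplasm, ignoring vessels and reabsorption droplets. For each zone, report 100 × positive tubules / tubules examined.

Your photographs and weights should agree with the staining. Keep an adjacent section unstained, because its blue red cells show where blood entered during reperfusion. The evidence that leaked dye goes unseen is limited and qualitative, so compare the same tubules on both slides.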